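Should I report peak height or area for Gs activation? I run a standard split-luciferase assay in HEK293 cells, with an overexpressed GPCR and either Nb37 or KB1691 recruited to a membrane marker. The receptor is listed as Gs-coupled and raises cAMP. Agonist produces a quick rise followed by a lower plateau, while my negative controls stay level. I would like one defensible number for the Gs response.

**Pretreat with 1 µM YM-254890 for 30 minutes, keep it in the wells, and quantify the response that is left.** This blocks Gq/11. Despite their reputation, both of your sensors also respond to Gq/11 activation, and some receptors listed as Gs-coupled, such as VIPR1 and A2B, engage both families. Untreated peaks and areas can therefore both overstate Gs, with early surface peaks most at risk. Negative controls cannot reveal this, and cAMP production says nothing about sensor specificity.

1. Roughly 24 hours after transfecting, wash, detach and centrifuge your cells (500 × g, 3 minutes).
2. Take them up in 20 mM HEPES at pH 7.4 containing 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂, 1.8 mM CaCl₂ and 5 µM coelenterazine-h.
3. Make two tubes, one with 1 µM inhibitor and one with matching DMSO (0.1%).
4. Pipette 100 µL per well into a white plate and hold it at 37°C for the 30-minute pretreatment.
5. Collect baseline readings twice a minute for 5 minutes. Give each group agonist or vehicle, and continue for 30 minutes.
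6. Divide every trace by its own baseline mean. Within each group, subtract the average vehicle trace from the average agonist trace.

The inhibitor group gives your Gs component, and its gap below the DMSO group approximates Gq/11. Look at the entire time course, then integrate the inhibited curve for your single number. Repeat the pairing for each receptor and membrane, omitting the drug only where the curves coincide.

To validate it, use p63RhoGEF recruitment to see Gq/11 activation and its suppression. Any response in Gαs/Gαolf double-knockout cells should vanish with the drug, whereas Gαq/Gα11 double-knockout cells should be indifferent to it.

Those checks matter because the evidence covers very few receptors, overexpressed and strongly stimulated. Direct sensor binding to Gq/11 is unproven, and interacting pathways may not subtract cleanly.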